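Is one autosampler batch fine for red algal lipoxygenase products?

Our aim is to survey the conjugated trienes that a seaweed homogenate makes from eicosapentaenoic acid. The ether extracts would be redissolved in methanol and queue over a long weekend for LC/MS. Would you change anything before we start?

Check the methanol first. Fungal FoxLOX extracts from α-linolenic acid contain paired 9-methoxy-16-hydroxy trienes, 1:1, after methanol handling. Whether algal extracts do something similar is unsettled.

Analyze part of a fresh extract immediately, with methanol-free workup and eluent. Leave other parts in methanol and dry acetonitrile at autosampler temperature, injecting after minutes and three days. Your substrate differs, so seek peaks 14 mass units above your diols (m/z 347 versus 333, negative mode). If they develop only in methanol, stop using it and start by injecting each extract promptly.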